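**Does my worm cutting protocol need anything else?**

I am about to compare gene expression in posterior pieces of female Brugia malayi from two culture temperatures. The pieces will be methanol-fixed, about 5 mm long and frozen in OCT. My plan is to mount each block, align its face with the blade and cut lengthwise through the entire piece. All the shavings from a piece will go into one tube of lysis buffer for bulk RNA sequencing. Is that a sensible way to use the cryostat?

**Best answer:** Get all the tissue from each piece into its tube, keeping the shavings frozen until they meet the lysis buffer. Your mounting plan is fine as it is.

Mounting needs more thought when thin, methanol-fixed filarial worms have to reach a slide as intact longitudinal sections, as in spatial transcriptomics. For that job, people re-embed the frozen piece onto flattened OCT on the chuck, because experience at the cryostat, as opposed to measured yields, shows that whole sections come more easily. It probably helps by leveling the worm, although better support from fresh OCT is another possibility.

You are dissolving everything you cut. If the worm is tilted, its tissue is spread over more slices, and those slices all enter the same tube. If a slice tears for lack of support, its fragments enter that tube too. Under either explanation, you extract the same material, and bulk sequencing makes no use of its position.

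Mount the original block, align the face, cut through the whole piece and extract the pooled shavings as planned.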